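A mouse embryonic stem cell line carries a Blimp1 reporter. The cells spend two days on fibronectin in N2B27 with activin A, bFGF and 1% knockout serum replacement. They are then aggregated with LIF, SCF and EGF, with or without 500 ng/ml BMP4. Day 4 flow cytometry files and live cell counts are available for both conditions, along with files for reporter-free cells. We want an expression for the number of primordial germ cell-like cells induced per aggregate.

The usual approach takes BMP4-free aggregates as background, and its flaw is that any true germ cell-like cells among them get counted as noise. To see when that matters, let p be the true positive fraction and b the rate at which other cells cross the gate. If the gate captures all true positives, the observed fraction is

f = p + b(1 − p).

The BMP4-free reading, f₀, therefore equals b only when p is zero in those wells.

That assumption can fail after preinduction with BMP4 and a WNT agonist. Some lines then appear to do best without further BMP4, making zero a candidate working dose.

Here the preinduction factors were activin A and bFGF. The cells first receive BMP4 at aggregation, so those denied it should show negligible specification. We can keep the standard dose, use the ordinary negative control and set b = f₀. Rearranging gives

p = (f − f₀)/(1 − f₀).

With N live cells per treated aggregate, the yield is pN. Confirm germline markers in sorted cells as usual.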